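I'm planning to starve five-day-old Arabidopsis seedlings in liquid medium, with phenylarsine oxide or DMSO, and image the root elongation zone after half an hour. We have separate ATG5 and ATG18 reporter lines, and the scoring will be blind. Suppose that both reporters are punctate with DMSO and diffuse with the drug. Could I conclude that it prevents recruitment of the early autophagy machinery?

Both reporters announce one event, binding, only by way of another, concentration into a bright spot. When detection involves an additional step, silence may mean that just that step has failed. Enzymologists meet this with domains that activate amino acids. An active domain can score zero by isotope exchange, probably because the assay depends on a reverse reaction that it hardly performs.

Your proteins could bind normally to membranes that then fail to grow, which would probably give the same haze as free protein. Agreement between the lines is no protection, since both need clustering. You would blame recruitment for a fault that comes later.

With this drug in starved roots, ATG18 does remain in the membrane fraction and ATG5 increases there, although most puncta disappear. From pictures, claim only that treatment prevents detectable puncta. To go further, fractionate the same lines at the same dose and time in detergent-free sucrose buffer, spinning cleared lysate at 137,000 × g for 20 minutes. Divide each protein's ratio to the membrane marker PIP2;7 in the treated pellet by its ratio in the DMSO pellet, and check total levels. Assay lipidated ATG8 separately on a 13% gel with 6 M urea. Values near or above one, with less lipidated ATG8, probably put the block after membrane association and at or before lipidation.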